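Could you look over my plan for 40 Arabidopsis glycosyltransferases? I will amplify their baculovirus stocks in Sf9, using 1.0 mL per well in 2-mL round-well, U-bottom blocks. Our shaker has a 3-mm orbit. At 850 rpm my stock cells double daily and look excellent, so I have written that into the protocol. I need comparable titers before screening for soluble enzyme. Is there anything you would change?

Yes, raise the speed to about 1,200 rpm for amplification as well as expression. Your Sf9 will swell after infection, and a 25% gain in diameter makes them sink roughly 1.6 times faster. They can then settle at 850 rpm and give erratic stocks, however well they grew beforehand.

That target comes from a single lab, so check a spare infected well once its cells have enlarged. Sample the upper liquid immediately after stopping, resuspend, and sample again. If the second count is higher, cells were collecting at the bottom.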